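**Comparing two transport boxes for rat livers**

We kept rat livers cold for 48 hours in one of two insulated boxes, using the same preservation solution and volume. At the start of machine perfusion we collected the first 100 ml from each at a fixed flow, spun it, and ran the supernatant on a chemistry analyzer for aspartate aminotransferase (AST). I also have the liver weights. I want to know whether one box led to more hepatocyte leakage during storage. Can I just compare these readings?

**Best answer**

The natural first move is to compare AST released per gram of liver, and that is right here.

First effluent does cause trouble if you grade injury by the proportion of intact hepatocytes in it. The most damaged livers shed those cells late and can appear better than moderately damaged ones, so cell counts should come from fluid accumulated over the full recirculation. You measured a dissolved enzyme. AST escapes from leaky or ruptured cells whether or not they detach, so your reading does not depend on whole cells coming loose.

Multiply each activity in U/L by 0.1 L and divide by liver weight in grams. Dilute and rerun anything above the analyzer's range, and flag hemolyzed samples, since red cells also contain AST. Plot one point per liver, then report the difference between boxes with a confidence interval. Higher values mean more leakage into that washout. This answers your storage question, although it does not establish how the organs would function as grafts.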